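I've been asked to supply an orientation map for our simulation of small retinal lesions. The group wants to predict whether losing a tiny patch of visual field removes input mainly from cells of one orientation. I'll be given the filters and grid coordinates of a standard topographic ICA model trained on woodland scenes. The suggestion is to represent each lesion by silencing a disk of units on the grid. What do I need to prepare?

A retinal lesion removes a piece of visual space, so I need to know which units look there. A small grid disk will contain similar orientations, but in this model orientations are scrambled across receptive-field centers. Silencing disks could therefore manufacture a selective loss. The probable reason for the mismatch is that retinotopy is only local, though scatter and sparse sampling might suffice.

I'll fit Gabors, keep those with normalized mean absolute error of 12.5% or less, and plot their centers, unsmoothed, with a cyclic orientation color scale. Then I'll compare neighbors' orientation similarity with repeated shuffles over fixed centers. A synthetic map with the same density and V1-like domain size and scatter gets identical treatment. Unless it clearly beats its shuffles, I can't judge whether domains survive. If it does and ours clusters far less, our grid shouldn't stand in for cortex.

Even that wouldn't settle what happens in animals, since V1's appearance in this plot remains an open question. I'll define lesions by receptive-field position and label the predictions as the model's.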